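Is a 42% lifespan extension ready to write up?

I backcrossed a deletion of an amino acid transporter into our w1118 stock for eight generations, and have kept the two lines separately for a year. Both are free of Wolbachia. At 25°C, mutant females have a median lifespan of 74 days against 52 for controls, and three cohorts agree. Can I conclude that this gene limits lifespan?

Best answer: Not yet. Healthy wild types can reach 70–90 days, depending on diet, sex and background, so your mutant looks ordinary and your control looks short-lived. Nora virus commonly persists unnoticed in stocks, spreading through feces, and an infected control can create an apparent gain of 30–60%. Backcrossing doesn't exclude it, and every repeat draws on the same stock.

Test both lines by RT-qPCR for Nora, and ideally Drosophila A, C and sigma viruses. Use flies at least three weeks old, a positive control and a host reference gene. If either line is positive, soak embryos of both in 3% bleach for three minutes, then rinse twice in distilled water, one minute each. This won't remove sigma. Let bacteria return from fresh food, never from untested flies' feces.

Allow two generations and retest. Clean stocks get reinfected, so flip them separately and test aged flies from every cohort. Repeat three cohorts alongside a second wild type, comparing medians by ANOVA with multiple-comparison correction.

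Evidence on Nora's cost is limited, so let the repeat decide. If w1118 catches up, your claim is unsupported. If the gap survives, try genetic rescue.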